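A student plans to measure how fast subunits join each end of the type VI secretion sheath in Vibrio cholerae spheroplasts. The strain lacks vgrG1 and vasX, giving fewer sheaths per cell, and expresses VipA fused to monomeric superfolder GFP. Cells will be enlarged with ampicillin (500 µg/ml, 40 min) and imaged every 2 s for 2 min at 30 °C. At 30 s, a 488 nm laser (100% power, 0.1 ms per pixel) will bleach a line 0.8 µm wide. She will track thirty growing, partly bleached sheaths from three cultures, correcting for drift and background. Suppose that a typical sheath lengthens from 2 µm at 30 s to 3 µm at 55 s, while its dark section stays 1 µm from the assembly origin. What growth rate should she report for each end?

Let's draw the sheath at 30 s, with its origin at zero, its tip at 2 µm and the dark section centred at 1 µm. The bleached subunits are fixed in the polymer, so they give us a landmark. If subunits joined at the origin, they would push that mark outward. If they joined at the far end, the mark would stay put while the bright stretch beyond it lengthened.

Now we draw it at 55 s. The distance from origin to mark is still 1 µm, while the distance from mark to tip has gone from 1 µm to 2 µm. All of the added micrometre lies beyond the mark.

We should ask whether the bleaching pulse could have produced this behaviour by damaging the sheath or its machinery. To mislead us about direction, it would have to shut down addition at the origin consistently while leaving the far end growing. But the line covers roughly 0.6 to 1.4 µm, so both ends sit about 0.6 µm outside it, and the exposure is brief. The sheath also stays intact and keeps extending for 25 s, which fits poorly with serious damage. A modest change in speed is conceivable, and we can check it in the same movies by comparing growth before and after the pulse. Bleaching some of the soluble VipA would only dim the new segment, without moving our landmark.

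So we divide 1 µm by 25 s, and she should report about 40 nm/s, or 2.4 µm/min, at the end distal to the assembly origin, with no detectable growth at the origin, or baseplate, end. That is zero within her localisation precision, roughly a few nanometres per second. These are the rates for this strain's spheroplasts at 30 °C.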